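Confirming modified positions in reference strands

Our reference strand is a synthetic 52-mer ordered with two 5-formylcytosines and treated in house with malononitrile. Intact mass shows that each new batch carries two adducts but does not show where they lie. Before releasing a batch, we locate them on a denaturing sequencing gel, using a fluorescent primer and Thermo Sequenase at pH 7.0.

The dATP:dGTP ratio is the key to a readable gel. The adduct reads as T in conversion sequencing, which makes extra dATP seem sensible. Under our conditions, however, the enzyme inserts both A and G, and pausing after A leaves bands across all lanes.

1. Prepare a mix giving final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. This should roughly halve A insertion compared with an equal mix, an estimate based on the related enzyme KlenTaq.
2. Set out six tubes, each with 3 pmol primer, 4 pmol template and 2 U enzyme for a final 10 µL. Use the same mix throughout so that backgrounds are comparable.
3. Give the first four tubes 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP, respectively. These provide the ladder, but alone they could misidentify an adduct as C, since it allows some ddGTP termination.
4. Give the fifth 112.5 µM 3,7-dideaza-ddATP. Keep the pH at 7.0, where this base is protonated and prefers the adduct to T. Order early, as it may need custom synthesis.
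5. Leave the sixth without terminator to show pausing alone.
6. Incubate for two hours at 60 °C to allow for slow insertion, then run the lanes side by side.
7. Call an adduct only where lane five has a strong band beyond the background in lane six. If lane five also marks template T positions, use less of the analogue.
8. If lane six shows heavy pausing, titrate dATP:dGTP downwards, scaling each canonical terminator with its dNTP to preserve the ladder. Compare stalled with full-length product and watch for new stops from scarce dATP. Some pausing may persist, and mass spectrometry of the stalled strand can identify the inserted base.

This qualitative procedure has little validation. Retest the ratio if the enzyme, pH or template length changes. It is unvalidated for PCR or genomic DNA and unsuitable for C-to-T conversion assays, which need A insertion.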